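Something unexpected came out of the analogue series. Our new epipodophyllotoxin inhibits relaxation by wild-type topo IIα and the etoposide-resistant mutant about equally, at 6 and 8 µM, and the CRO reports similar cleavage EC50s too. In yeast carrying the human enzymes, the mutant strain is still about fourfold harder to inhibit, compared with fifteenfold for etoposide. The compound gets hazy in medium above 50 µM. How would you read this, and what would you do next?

My best bet is that the analogue partly overcomes resistance but still traps fewer complexes with the mutant. Similar EC50s can hide different cleavage maxima, because each is relative to that enzyme's own plateau, and relaxation inhibition doesn't measure poisoning.

1. Ask the CRO for unnormalised percent linear DNA at matched enzyme amounts, with etoposide alongside. Subtract each enzyme's drug-free cleavage before comparing plateaus. A lower mutant plateau would fit the yeast result.
2. Measure solubility in medium and assay buffer, and refit using only soluble concentrations. Precipitation can create false plateaus and distort the fourfold figure. If you need lower doses, use an efflux-deficient yeast strain.
3. If the plateaus match, compare complex reversal after salt or dilution, since shorter-lived complexes kill less effectively.
4. If that matches too, check enzyme expression and drug-free growth in both strains.

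Meanwhile, rank analogues by mutant cleavage above baseline at a fixed, soluble concentration.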